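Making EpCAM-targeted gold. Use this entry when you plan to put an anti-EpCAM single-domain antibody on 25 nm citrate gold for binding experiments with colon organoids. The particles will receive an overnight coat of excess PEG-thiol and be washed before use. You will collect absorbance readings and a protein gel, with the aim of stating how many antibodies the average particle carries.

1. React 5 kDa OPSS-PEG-SVA with the antibody at 20:1 in HEPES-buffered saline, pH 8.6, overnight at 4 °C. This step matters most. The sulfur-terminated linker retains about half the input, whereas unmodified antibody can be undetectable after coating and washing.
2. Add 50 antibodies per bare particle and mix for two hours at 4 °C. More may aggregate the gold.
3. Cover the remaining surface with a large excess of 5 kDa methoxy-PEG-thiol overnight at 4 °C, then wash by centrifugation.
4. Find particle concentration at 450 nm using 1.1 × 10⁹ M⁻¹ cm⁻¹, since washing loses some gold.
5. Release the protein with DTT, heat with SDS for 15 minutes at 95 °C, and pellet the gold. Quantify the supernatant by SDS-PAGE against unmodified and PEGylated standards, then divide moles of antibody by moles of particles. Expect roughly 25.
6. Blot finished and antibody-free particles against EpCAM spots, because labs get differing results. Omit the linker in future only if a batch made without it binds well after coating and washing. Otherwise, keep step 1.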